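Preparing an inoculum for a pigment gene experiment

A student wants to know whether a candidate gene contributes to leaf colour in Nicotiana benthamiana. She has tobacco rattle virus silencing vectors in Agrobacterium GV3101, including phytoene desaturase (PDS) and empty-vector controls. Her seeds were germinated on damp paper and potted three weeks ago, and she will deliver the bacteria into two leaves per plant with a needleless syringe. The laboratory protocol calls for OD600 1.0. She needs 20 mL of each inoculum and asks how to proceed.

The suitability of a customary density depends on how the bacteria reach the plant. When germinated seeds lie in a suspension for many hours, silencing often peaks well below OD600 1.0, and about 0.4 is a better starting point. This student, however, is briefly infiltrating the leaves of established plants. That is the use for which her protocol was written, so she should follow it at 1.0.

She first grows each strain with the appropriate antibiotics at 28°C for about 24 hours. She pellets the cells, resuspends them in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, and measures the density, diluting a sample if necessary to obtain a reliable reading.

The required stock volume is the final volume multiplied by the target OD600 and divided by the stock OD600. This vector has two components carried in separate strains, so she prepares 10 mL of each. For a stock at 2.5, that means 4 mL of stock and 6 mL of buffer. Combining the two suspensions gives 20 mL at a total OD600 of 1.0.

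After resting the mixtures at room temperature for about three hours, she presses the syringe gently against the underside of each leaf and infiltrates until the tissue looks wet. The PDS and empty-vector plants receive the same density and handling, which allows effects of inoculation to be separated from effects of silencing. She changes gloves and syringes between constructs.

Over the next two to three weeks, she watches for bleaching in the new leaves of the PDS plants. This shows that the system is working, but does not measure knockdown of her candidate. She confirms that by RT-qPCR in upper, uninfiltrated leaves, then compares their colour with that of equivalent leaves on the empty-vector plants.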